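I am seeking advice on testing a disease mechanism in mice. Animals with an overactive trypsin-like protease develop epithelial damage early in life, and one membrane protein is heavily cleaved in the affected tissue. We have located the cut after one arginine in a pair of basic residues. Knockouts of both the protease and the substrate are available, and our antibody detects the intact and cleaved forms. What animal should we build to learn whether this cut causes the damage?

Most people would first turn both basic residues into alanines, to stop the enzyme from moving over by one position. That precaution may buy very little, and it can leave an animal nearly as sick as one without the substrate. The allele would then mimic the disease you hoped it would prevent.

1. Change only the arginine immediately before the cut, preferably to glutamine, which is uncharged and similar in bulk. This is the most important decision. Add changes only if substantial cleavage remains or several sites are demonstrably used.

2. Discard candidates that fail in cultured cells. Regard the others as unproven, because normal expression, localization and dimerization can coexist with severe loss of function.

3. Cross the allele onto the disease background and measure cleavage in tissue, since culture can conceal residual cutting. On one blot, calculate r as cleaved divided by intact protein. Suppression equals (r_disease − r_knockin) / (r_disease − r_healthy), with r_knockin taken from that cross. A value near one means that almost all excess cleavage is gone.

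4. Compare otherwise normal homozygotes with wild-type mice and both knockouts, using survival, histology and a quantitative test of tissue function. Resemblance to the substrate knockout disqualifies the allele for rescue. Resemblance to the protease knockout suggests that some cleavage is normally required.

5. Assess rescue at an age when the disease is evident but the allele's own defects have not appeared.

6. If there is no rescue, delete the protease in the knock-in disease animals. Recovery without a further fall in substrate cleavage points to another action of the enzyme. Check substrate abundance too, because protein can disappear without being cut.

Support for this design comes from one protein and does not separate the number of substitutions from the residues chosen. Even your single mutant may be partly defective, which is why step 4 is essential.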